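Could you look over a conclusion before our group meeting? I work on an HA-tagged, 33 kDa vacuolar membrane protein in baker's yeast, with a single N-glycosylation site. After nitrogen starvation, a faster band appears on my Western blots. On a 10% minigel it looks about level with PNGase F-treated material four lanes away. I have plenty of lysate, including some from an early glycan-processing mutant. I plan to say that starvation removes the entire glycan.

You could end up reporting a bare protein that still carries sugar. A rough match across four lanes says little until you know what your gel can separate.

You can find out directly. Endo H leaves one GlcNAc, whereas PNGase F leaves none, and that 203 Da can visibly slow a membrane protein as small as yours. The evidence for this is limited, so test it on your own blot.

Denature the mutant lysate in 1% SDS, at room temperature if boiling aggregates your protein. Keep one portion untreated and digest two others to completion, one with each enzyme, adding nonionic detergent before PNGase F. Load untreated, Endo H, PNGase F and starved samples consecutively, aiming for thin, equally dark bands.

Everything depends on whether the Endo H product repeatedly sits above the PNGase F product. If so, a starvation band matching the lower one supports complete removal, and a slightly higher band suggests trimming. If they merge, this gel cannot decide.

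Also treat the starved sample with PNGase F. A drop confirms remaining glycan, but no change is inconclusive, since a lone GlcNAc resists the enzyme.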